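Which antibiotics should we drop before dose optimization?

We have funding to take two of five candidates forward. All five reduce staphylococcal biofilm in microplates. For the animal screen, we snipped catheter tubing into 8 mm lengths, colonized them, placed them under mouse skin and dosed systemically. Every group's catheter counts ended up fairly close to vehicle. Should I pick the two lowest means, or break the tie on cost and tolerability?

Your pieces went in as whole tubes. Under the skin they carry no flow and fill with host tissue and immune cells, which can keep a good antibiotic from the bacteria inside. Your tie may reflect poor access, so don't drop anything yet.

Repeat the screen with tubing halved along its length before colonization. Lay each half with its channel down on the underlying tissue, including in vehicle animals. The gain is uncertain, so first try one candidate against vehicle on both shapes. Then rank candidates by log reduction on opened pieces.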